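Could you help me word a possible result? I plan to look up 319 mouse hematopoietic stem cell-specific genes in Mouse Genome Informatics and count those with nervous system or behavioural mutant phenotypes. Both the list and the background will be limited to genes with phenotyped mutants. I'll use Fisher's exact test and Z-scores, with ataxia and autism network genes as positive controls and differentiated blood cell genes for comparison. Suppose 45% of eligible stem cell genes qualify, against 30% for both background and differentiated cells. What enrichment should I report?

If this result proved misleading despite good controls, where would I look? I would suspect how the mice were examined. Mutants studied for blood defects might receive broader phenotyping and so collect neurological annotations too. The ataxia and autism genes would score positively regardless, so they couldn't expose that.

However, restricting both sets to phenotyped mutants removes the largest bias, and a general link between blood and neurological reporting should also lift the differentiated blood cell genes. Those sit at the background 30%. To explain the result, extra scrutiny would have to be specific to stem cell genes and raise their annotation rate by half. Some difference in study depth is possible, but nothing here suggests one that large.

I would report a 1.5-fold enrichment, or 15 percentage points: "Among genes with phenotyped mutants, 45% of hematopoietic stem cell-specific genes had nervous system or behavioural phenotypes, compared with 30% of both background and differentiated blood cell genes." I would add the counts, confidence interval and Fisher's P value, using the eligible gene count rather than 319. The corresponding odds ratio is about 1.9, which should be labelled separately from fold enrichment.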